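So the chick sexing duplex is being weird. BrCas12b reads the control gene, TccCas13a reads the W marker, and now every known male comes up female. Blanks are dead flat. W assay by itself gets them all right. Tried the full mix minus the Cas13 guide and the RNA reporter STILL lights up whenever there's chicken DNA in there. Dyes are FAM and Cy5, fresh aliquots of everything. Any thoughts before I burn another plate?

Almost certainly, activated BrCas12b is cutting your RNA reporter. Every bird has the control gene, so every bird looks female, even without the Cas13 guide. The working W assay argues against RNase in your samples.

This crosstalk varies between setups, so confirm with male DNA:

- Drop the Cas12b guide from the full mix. The false signal should vanish.
- Drop only the RNA reporter. Its channel should stay flat, excluding bleed-through, which is unlikely with FAM and Cy5.

To fix it, swap roles so BrCas12b reads W and TccCas13a reads the control. Crosstalk is then harmless: W signal means female, control alone means male, and neither means invalid.

Alternatively, use AapCas12b with HheCas13a and a poly(U) reporter without DNA bases, which AapCas12b tends to spare. Verify HheCas13a's one-pot signal first. Cutting BrCas12b and its guide two- to fourfold may also help. Recheck known males, and include a known female for sensitivity.

If you need birds sexed now, run the two assays in separate wells.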